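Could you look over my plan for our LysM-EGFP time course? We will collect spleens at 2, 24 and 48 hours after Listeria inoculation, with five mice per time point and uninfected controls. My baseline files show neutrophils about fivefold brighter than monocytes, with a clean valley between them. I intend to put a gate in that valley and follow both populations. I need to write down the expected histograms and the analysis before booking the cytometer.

Predict distinct peaks in controls and probably at 2 hours, but largely overlapping peaks at 24 and 48 hours. The fivefold ratio should fall toward one, because EGFP follows lysozyme promoter activity, which can change as cells become activated or less mature cells arrive. Your valley gate would then mislabel cells. Support for this convergence is limited and qualitative, so measure its onset and extent yourself.

1. Add CD11b, Ly6G and Ly6C antibodies, which is the most important change. Among live, single CD11b-positive cells, count Ly6G-positive, Ly6C-intermediate events as neutrophils and Ly6G-negative, Ly6C-high events as inflammatory monocytes. Keep EGFP out of these gates.
2. Run uninfected reporter spleens alongside every harvest, with identical preparation and instrument settings. Use the same dose and times as any experiment that will rely on this check.
3. Divide the neutrophil median EGFP by the monocyte median for every mouse, and plot that ratio against time.
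4. Give the two histograms the same bins, scale each to sum to one and total the smaller value from each bin. Half this overlap is the best achievable error for equally common populations. For example, an overlap of 0.8 would mean mislabeling at least 40% of cells.
5. Verify that control peaks separate and that the antibodies still distinguish both populations after infection. If both checks pass, merged EGFP peaks are unlikely to be a gating fault.
6. Compare each population with its own baseline. Brightening monocytes would have made your original gate overcount neutrophils, while dimming neutrophils would have made it undercount them.
7. Build the time course from the antibody gates. At times with substantial overlap, label any EGFP-only data as myelomonocytic cells. Claims about one subset need another label or a depletion verified by surface staining.

Repeat the check if you later change the organ, infection or reporter.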